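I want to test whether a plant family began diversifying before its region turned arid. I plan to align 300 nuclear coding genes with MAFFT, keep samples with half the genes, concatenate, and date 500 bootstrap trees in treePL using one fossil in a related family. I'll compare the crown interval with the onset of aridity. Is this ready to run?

Best answer: Your 500 trees all inherit one set of upstream decisions. When repeats share a starting point, they agree whether or not that starting point was representative. In biophysics, a bead carrying opposing motors can pull the same way again and again, probably because one patch keeps facing the track, yet reverse after being lifted and allowed to tumble.

Your alignment is one placement of the bead. Its interval could sit wholly before the drying while another defensible alignment puts it after.

Sequence processing can outweigh bootstrap uncertainty even with identical reads, fossil and backbone, so extend the plan first. Add a codon-aware alignment, and filter both at about 15%, 50% and 80% gene recovery, retaining the taxa that define the crown and calibrated nodes. Redo branch lengths, smoothing and dating for each. Report the spread, and claim that diversification came first only if the whole range predates the drying.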